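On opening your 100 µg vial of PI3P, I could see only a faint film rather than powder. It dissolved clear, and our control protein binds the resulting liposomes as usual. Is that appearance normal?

Yes, that is normal. At 100 µg, PI3P often dries as a barely visible film, and the clear solution and usual control binding indicate that yours is fine to use.

To keep the remainder in good condition:

1. Store it at -20 °C or below in glass with a PTFE-lined cap, ideally under argon or nitrogen.
2. If you use it only occasionally, dry it down in single-use aliquots, which avoids concentration changes from solvent evaporation.
3. Let each vial reach room temperature before opening to keep condensation out, then rinse the walls with the same solvent you used this time, since some film can sit above the bottom.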